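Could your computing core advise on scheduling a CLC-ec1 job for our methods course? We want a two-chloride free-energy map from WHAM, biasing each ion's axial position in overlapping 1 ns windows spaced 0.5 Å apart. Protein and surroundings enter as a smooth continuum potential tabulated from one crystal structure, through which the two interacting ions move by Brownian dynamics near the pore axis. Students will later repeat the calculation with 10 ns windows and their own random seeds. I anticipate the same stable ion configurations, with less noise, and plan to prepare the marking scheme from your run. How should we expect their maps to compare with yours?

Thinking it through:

A marking scheme based on the short run is safe if 1 ns windows already sample the distribution that 10 ns windows will sample. So I need to identify anything in this model that could relax slowly.

In an atomistic CLC-ec1 simulation I would worry about the gating glutamate moving, water entering the pore and the protein adjusting around the ions. Longer windows could then change which configurations look stable, even with good histogram overlap. Here, however, the surroundings are a fixed table. None of those motions exists, and extra time cannot alter the potential. That limits what the map says about the real transporter, but everyone is calculating the same model.

Only the ion coordinates remain. Chloride diffuses at about 200 square ångströms per nanosecond in water, so exploring an ångström takes a few picoseconds. Even with diffusion ten times slower, a window should contain tens to hundreds of effectively independent samples. The sideways coordinates are unbiased, but a smooth potential with ions near the axis gives little room for hidden pockets. Ion exchange is also unimportant, since swapping two identical chlorides gives the same physical configuration. Axial barriers are handled by the overlapping windows, and different seeds should lose their influence quickly.

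I therefore expect, with high confidence, the same stable configurations and similar barriers, with statistical errors smaller by about the square root of ten, or roughly threefold. The maps will have an arbitrary additive offset, and tiny dimples or the ranking of nearly equal minima may vary within the short run's noise, as may sparsely sampled edges.

Schedule the 1 ns job as planned and build the marking scheme from it, comparing basin positions and free-energy differences from a common zero, with tolerances that reflect the reference run's uncertainty. The students' maps should look like smoother versions of ours.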